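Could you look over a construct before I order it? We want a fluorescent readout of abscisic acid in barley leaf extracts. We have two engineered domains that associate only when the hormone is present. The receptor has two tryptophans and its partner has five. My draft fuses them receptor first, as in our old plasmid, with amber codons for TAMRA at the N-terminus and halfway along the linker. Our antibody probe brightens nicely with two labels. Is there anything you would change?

I would swap the domains and remove the linker dye. Your signal comes from tryptophans quenching a dye until binding disturbs their contact. That contact is short-range, so the five-tryptophan partner belongs beside the label. If you have a structure, check that those residues are accessible.

A second dye can help an antibody probe, but here the dyes may quench each other whether or not hormone is bound. Quenching that persists adds no signal, and the response can shrink.

Build the chain in this order: a short N-terminal tag with one amber codon, about eight flexible residues, the partner, about fifteen flexible residues, the receptor, and a C-terminal purification tag to exclude truncated chains. Try ATTO520 first.

In buffer, compare fluorescence at saturating hormone with a solvent control, then titrate and fit a four-parameter logistic curve before moving to extracts. Expect modest brightening. These rules rest on a different domain pair, so make the reverse order too if you can, and keep whichever gives the larger fold change.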